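A geneticist naturally assumes that a glowing gene trap, which joins a host transcript to a fluorescent reporter, has spliced as designed. Yet splicing can jump to a hidden site, removing the sequence that the primers target. The trapped gene then goes unidentified.

An immunoassay user likewise expects one standard to serve for closely related proteins. But an antibody pair can substantially misread a relative, in either direction, possibly because capturing it changes the detection site. Both workers are trusting a test beyond the form it was built for.

**Exercise**

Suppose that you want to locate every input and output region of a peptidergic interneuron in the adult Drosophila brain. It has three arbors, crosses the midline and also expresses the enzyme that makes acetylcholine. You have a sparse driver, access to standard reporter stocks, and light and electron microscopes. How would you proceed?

**Solution**

"Every output" covers two forms, and a marker suited to one may neglect the other. Dense-core peptide vesicles stand in for the designed transcript or calibrated protein, and clear acetylcholine vesicles for the variant. Missing them would make a transmitting arbor look purely receptive.

In larval CCAP peptidergic neurons, the common output marker syt::GFP probably favours dense-core vesicles, so bright puncta on one branch don't exclude synapses on a dim one. Suspect this in your adult cell. In single-cell clones, compare the dendritic marker DenMark, syt::GFP, nsyb::GFP and peptide staining, using separate flies for the two GFP reporters. Treat DenMark plus nsyb::GFP without peptide as probably mixed, even where syt::GFP is absent, and confirm by serial-section immunogold electron microscopy.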